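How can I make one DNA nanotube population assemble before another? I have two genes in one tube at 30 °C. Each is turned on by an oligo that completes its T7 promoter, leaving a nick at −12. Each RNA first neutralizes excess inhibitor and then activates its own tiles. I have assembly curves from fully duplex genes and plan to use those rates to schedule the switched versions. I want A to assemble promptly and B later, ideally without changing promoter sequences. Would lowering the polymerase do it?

Lowering polymerase slows both genes. You can delay B alone by nicking A on the template strand and B on the non-template strand. At −12, a template nick performs close to an intact promoter, although that is the strand being read. A non-template nick roughly doubles response times, so your duplex rates are a fair starting point only for A.

1. Give A a continuous non-template strand covering an upstream docking arm, the full promoter and the transcribed region.
2. Anneal it to a template strand that covers the transcribed region and the promoter through −12, its 3′ end.
3. Design A's activator to pair stably with the arm and provide the remaining template-strand promoter bases.
4. Reverse the layout for B, keeping its template strand continuous and letting its activator complete the non-template strand. Use distinct docking arms, and add each activator at least equimolar to its gene.
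5. Test both nick placements beside intact and activator-free controls, holding the transcript and enzyme batch constant. Titrate DNA up to about 100 nM and polymerase over 1–4 U/µL. Record onset delays and half-response times, because overnight readings can saturate. Slowness with the non-template nick is expected and does not by itself mean that annealing failed.
6. Estimate each half-response time as lag + (free inhibitor + half the target tile concentration) / RNA production rate. This assumes steady transcription and fast one-to-one binding. Start with about half the duplex rate for B, then substitute your measured rates, using early slopes from a calibrated direct reporter if you have one.
7. Run both genes together and check that A has largely assembled before B starts. If they overlap too much, increase B's free inhibitor.

Trust the ranking more than the exact ratio. The evidence is indirect, covers few constructs and does not show that a template nick costs nothing. Weaker polymerase binding might explain the difference, but that is unproven. Measure again if you change the nick position, temperature, promoter variant or polymerase.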